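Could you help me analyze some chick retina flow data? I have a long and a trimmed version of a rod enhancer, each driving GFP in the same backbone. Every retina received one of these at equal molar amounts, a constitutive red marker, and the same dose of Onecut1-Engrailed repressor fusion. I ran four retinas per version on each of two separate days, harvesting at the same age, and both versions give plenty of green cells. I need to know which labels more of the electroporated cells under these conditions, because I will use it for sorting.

You can compare the two versions directly. The time to be careful with this fusion is when you compare it with the repressor domain alone and want to call a rise specific. It can raise even unrelated enhancers a few-fold, so that claim requires an enhancer from another cell type, tested under both effectors, as a benchmark. All of your retinas received the same fusion at the same dose, however. You have no difference in effector between groups, and any general boost is simply part of the conditions under which you will sort. No extra reference is needed.

1. Gate on intact single cells, then on red cells. Set the GFP threshold using GFP-negative cells, and apply the same gates to both versions within each day.

2. For each retina, calculate 100 times the number of cells that are both red and green, divided by the number of red cells. Treat the retina as the replicate.

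3. Plot these raw percentages by version and day. Check that electroporation efficiency is comparable and that every sample has enough red cells for a stable estimate.

4. Fit a linear model to the log percentages, with enhancer version as the effect of interest and day as a blocking factor. If the two eyes of an embryo received different versions, preserve that pairing in the analysis.

5. Back-transform the version effect to obtain the trimmed-to-long ratio and its 95% confidence interval. Confirm that the direction agrees on both days.

6. If the interval excludes 1, choose the version that labels more cells. If it includes 1 and is narrow enough to exclude a difference that matters for your yield, use whichever is more convenient. If it is wide, add retinas.

Report the result as the relative labeling of the two constructs in the presence of the fusion, which is exactly what your sorting decision requires.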